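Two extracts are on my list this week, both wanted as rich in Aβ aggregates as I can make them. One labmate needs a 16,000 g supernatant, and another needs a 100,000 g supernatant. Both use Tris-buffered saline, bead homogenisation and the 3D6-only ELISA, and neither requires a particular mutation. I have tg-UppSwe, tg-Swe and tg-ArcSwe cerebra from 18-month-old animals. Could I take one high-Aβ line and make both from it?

I could, but I would shortchange the first labmate. The best source changes with the spin. In our assay, tg-UppSwe tops these three lines at 16,000 g even though its total Aβ is much lower, then drops to the bottom at 100,000 g. So neither total burden nor one shared ranking can serve both requests. I will choose separately for each fraction and write the speed on every tube. The 16,000 g extract will come from tg-UppSwe, and the 100,000 g extract from tg-ArcSwe or tg-Swe.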